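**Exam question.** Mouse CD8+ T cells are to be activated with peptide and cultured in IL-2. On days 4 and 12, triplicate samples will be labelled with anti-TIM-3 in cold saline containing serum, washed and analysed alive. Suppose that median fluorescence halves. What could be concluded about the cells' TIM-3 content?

**Model answer.** An unbroken boundary separates the detector from part of the material of interest. Whatever lies beyond it contributes nothing, so abundance is underestimated. Botanists meet a comparable ambiguity when an active hormone sprayed on sterile flowers fails to rescue them, perhaps because it cannot enter the buds.

Here the plasma membrane stops the antibody. Only a reduction in exposed TIM-3 would be established, and claiming reduced content could invert the truth.

In human CD8+ cells expanded in IL-2, intracellular accumulation lets total TIM-3 rise while surface TIM-3 falls. Mouse cells may or may not behave alike. At each age, surface-stain, fix and permeabilize two aliquots, then restain one. A falling background-corrected surface-to-total ratio would suggest an inward shift. Confirm amount by immunoblot and location by confocal microscopy.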